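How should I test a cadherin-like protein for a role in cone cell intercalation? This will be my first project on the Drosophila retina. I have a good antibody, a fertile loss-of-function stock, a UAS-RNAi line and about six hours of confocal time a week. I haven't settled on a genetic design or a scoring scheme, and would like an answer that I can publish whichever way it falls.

Best answer: Bear in mind that junctions in a rearranging group pull against one another. As in a tug of war, taking equal strength from both teams may leave the result alone, while taking it from one can reverse it. That is the probable explanation for Roughest and Hibris, whose loss from selected cells disturbs intercalation far more than uniform loss does. The evidence covers only this interacting pair, but it means that a normal result from your stock, or from a broad RNAi driver, could have you publishing "no role" prematurely.

Build the project around mosaics. Make small, marked FLP/FRT clones with the allele from your stock, or express the RNAi in clones. Once wild-type intercalation is complete, image the junctions and marker, and write down the status of every cone cell and both primary pigment cells. Include the pigment cells even if your antibody shows nothing at the central junction, since the protein could act at the group's rim.

Call each cluster unchanged, stuck at a four-way vertex, completed or abnormally sorted. Then give separate defect rates for mutant anterior/posterior cells, polar/equatorial cells and pigment cells, distinguishing one mutant from two. Set these beside wild-type clusters from the same tissue and uniformly mutant ones. Failures concentrated in mixed clusters would suggest sensitivity to differences between neighbors. For a convincing negative, keep collecting until the rare classes are well sampled too.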